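A sample that has not been stabilised goes on changing until it is measured. Respiratory syncytial virus kept as an antigen illustrates this. Within a few days of refrigeration, most of its fusion protein can refold irreversibly. Antibodies against the original shape find little to bind, although the protein is still present.

Carboxylase assays in hot cell extracts can suffer a faster loss. The product, an acid linked to coenzyme A, hydrolyses during the assay, and chromatography that detects the coenzyme misses the freed acid. The chemistry differs, but both methods seek a form that has had time to disappear.

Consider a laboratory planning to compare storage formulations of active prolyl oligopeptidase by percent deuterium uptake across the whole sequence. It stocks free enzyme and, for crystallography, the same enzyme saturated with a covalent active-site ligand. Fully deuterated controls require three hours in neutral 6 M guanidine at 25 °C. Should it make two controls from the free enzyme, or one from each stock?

The three hours correspond to the antigen's days in storage, and the intact chain to the perishable assay product. If some protease remains active while the rest unfolds, it may cut the unfolded molecules. A search for the usual pepsin peptides would overlook the resulting fragments, just as chromatography overlooks the acid. Duplicates of free enzyme could agree well while leaving the same regions without a percentage.

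One control from each stock is the better choice. Prolyl oligopeptidase can cleave itself in 6 M guanidine despite its preference for short substrates, so that peptides containing proline and alanine go missing. The extent and mechanism remain uncertain. Assay the ligand-bound stock to confirm inhibition before denaturing it; a 13-fold excess for 30 minutes is a reasonable starting treatment. Use this control for peptides that it rescues. Retain the free-enzyme control, with matched solvent, because covalent inhibition can hide the catalytic peptide. Report anything absent from both as uncorrected uptake.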